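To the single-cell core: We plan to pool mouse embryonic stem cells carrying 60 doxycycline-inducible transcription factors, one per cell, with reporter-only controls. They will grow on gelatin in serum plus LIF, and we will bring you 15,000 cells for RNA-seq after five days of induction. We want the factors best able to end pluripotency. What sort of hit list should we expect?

Thanks for the details. You trigger a response and then leave it unobserved for a long time. Whenever responding material can be removed during such a wait, the final sample understates what happened. Small fibrin clots injected into the artery feeding a rat's brain block vessels, yet can be gone within a day, by a route still unknown. A late search finds nothing to count.

Your equivalent of the clots is the cells that respond most strongly. They divide more slowly and die more often, while their undifferentiated neighbours keep multiplying. Expect a list that favours milder factors, with some of the best represented by too few cells to test. Losing one doubling a day would leave them at a thirty-second of their starting abundance relative to controls.

Potent factors reshape the transcriptome within 12–24 hours despite LIF, and even a three-day wait selectively loses them. Please book your main harvest for about 24 hours after induction. If you can afford a second, put it near 72 hours for slower factors. We will report cell counts beside every score, and you should keep early hits even if they later disappear.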